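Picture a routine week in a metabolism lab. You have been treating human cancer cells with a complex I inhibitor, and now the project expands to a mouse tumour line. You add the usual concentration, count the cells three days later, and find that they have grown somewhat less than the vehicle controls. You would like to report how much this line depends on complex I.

First you must show that you blocked it, because partial inhibition also slows growth. Doses travel badly. BAY 87-2243 can take roughly twenty times more in a mouse line than in a human one, while EVP 4593 may barely shift. Few lines support that pattern, so measure yours.

Across a dose series, record basal oxygen consumption, then add inhibitor, oligomycin, separately optimized FCCP, and rotenone with antimycin A. For BAY 87-2243 in mouse cells, reach at least 20 µM. Subtract the final rate from each FCCP rate and divide treated by vehicle. You want the lowest dose that brings this fraction near zero. Why FCCP? Because basal respiration can vanish while uncoupled capacity remains.

Does your answer look suspiciously high? Its size cannot tell you whether it is specific. Give it to parental cells and isogenic complex I knockouts for 72 hours, with pyruvate and uridine. The knockouts lack the target, so any slowing against their own vehicle control is off-target. Finally, confirm that permeabilized, treated cells make ATP from succinate but no longer from pyruvate and malate.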